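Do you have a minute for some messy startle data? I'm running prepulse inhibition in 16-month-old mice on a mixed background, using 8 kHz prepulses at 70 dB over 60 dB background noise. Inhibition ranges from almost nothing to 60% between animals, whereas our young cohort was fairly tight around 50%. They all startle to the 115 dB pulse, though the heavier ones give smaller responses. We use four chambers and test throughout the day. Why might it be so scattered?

My best bet is that your mice differ in how well they hear the prepulse. Many common strains, including C57BL/6 and DBA/2, carry alleles for progressive hearing loss, so on a mixed background even littermates can differ greatly by 16 months. Your prepulse is only 10 dB above background, and a mouse can miss it entirely while still startling at 115 dB.

The quickest way to tell is to run ABRs at 8, 16 and 32 kHz on the five or six best and worst inhibitors, after finishing behavioral testing. If the poor inhibitors have higher 8 kHz thresholds, that is probably your answer. Without ABR, try broadband prepulses at 70, 75, 80 and 85 dB, with prepulse-only trials to check that they don't cause startle themselves. Recovery with louder prepulses points toward audibility.

The next candidate is a floor effect, since percent inhibition becomes unstable when startle barely exceeds background movement. Plot inhibition against pulse-alone amplitude and weight, and compare responses with no-stimulus trials. If the scatter is mostly among weak responders, adjust the sensitivity and restrainer size, and set an exclusion rule in advance, such as startle below twice baseline. Dividing by weight won't help because it cancels in the ratio.

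Chamber and time of day are less likely, given your tight young cohort, but sort the existing data by both. Measure the tone at head position in each box, because 8 kHz levels can vary by several dB over short distances. Next time, counterbalance chambers, test within a fixed window, allow five minutes of acclimation, discard the first five or so pulses, and collect 10 to 12 trials per condition in pseudorandom order.

Retest some mice a week later in different chambers, as stable rankings mean the differences belong to the animals. If hearing is responsible and your interest is gating, use a light prepulse with an air-puff startle, provided the mice can see, or include ABR threshold as a covariate.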